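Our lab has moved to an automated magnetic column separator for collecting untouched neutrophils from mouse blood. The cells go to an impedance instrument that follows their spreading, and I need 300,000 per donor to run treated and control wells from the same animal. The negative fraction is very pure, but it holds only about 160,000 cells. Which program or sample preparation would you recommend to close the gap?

The natural first move is to choose a less stringent program and add a slow wash. The former risks your purity, and the latter takes out only unattached platelets. Those fastened to neutrophils matter more, as they probably hold the cells in the column just as they would in a manual magnet.

I would keep your program and make the donors platelet-deficient first. Twice your current number is a reasonable hope, although data are sparse and kits may differ.

Get the procedure approved, then dose with anti-GPIbα, about 2 µg/g intravenously, several hours to one day before terminal collection. Include isotype controls. CD41 counts should show more than 90% depletion, and the mice will need gentle handling to prevent bleeding.

For each run, divide the neutrophils collected by the neutrophils loaded, and measure CD41 on Ly6G-positive cells in both samples. Keep the treatment if that ratio climbs while purity, viability, CD62L, CD11b and spreading hold steady. If untreated blood contains hardly any aggregates, skip the injections and look for losses elsewhere.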